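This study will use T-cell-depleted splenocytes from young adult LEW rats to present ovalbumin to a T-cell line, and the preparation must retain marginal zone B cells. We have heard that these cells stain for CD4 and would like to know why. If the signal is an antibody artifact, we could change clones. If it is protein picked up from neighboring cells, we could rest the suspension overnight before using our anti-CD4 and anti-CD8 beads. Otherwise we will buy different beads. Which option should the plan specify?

Rationale. The signal is real CD4 on the B cells themselves, and is due neither to clone cross-reactivity nor to contaminating myeloid cells. Nobody knows whether the cells make the protein or what it does there. Changing clones is therefore no solution, and there is no basis for counting on an overnight rest to clear it. Most of these cells are positive, nearly half at the level of CD4 T cells, so we predict that anti-CD4 beads would remove some of the presenting cells we need.

Decision. We will buy different beads, trying anti-CD3 or anti-TCR first.

Acceptance. Before and after depletion, we will obtain absolute counts of marginal zone B cells (CD45RA-positive, HIS57-positive), follicular B cells and residual T cells. Recovery for each B-cell subset will be its output count divided by its input count. Overall B-cell purity will not serve, as it can stay high while one subset is lost. Preparations will enter the presentation assay when T cells are adequately removed and marginal zone recovery is comparable to follicular recovery.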